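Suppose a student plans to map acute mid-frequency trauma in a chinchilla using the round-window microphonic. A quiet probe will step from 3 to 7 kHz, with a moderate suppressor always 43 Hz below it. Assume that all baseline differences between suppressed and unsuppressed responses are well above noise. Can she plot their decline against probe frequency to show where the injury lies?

Write the probe response as a vector sum of local contributions, V = Σv. Subtracting the suppressed response gives R = Σ(v − v′). Unchanged terms vanish, so R reflects the region where the suppressor acts.

Labeling R with probe frequency fp instead of suppressor frequency fs therefore shifts the map by |log2(fs/fp)| octaves. With a suppressor at 2.1 times the probe, that is about one octave.

Here fs = fp − 43 Hz, so the largest shift is |log2(2957/3000)|, or about 0.02 octave. That is negligible, and she should plot against probe frequency as planned.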